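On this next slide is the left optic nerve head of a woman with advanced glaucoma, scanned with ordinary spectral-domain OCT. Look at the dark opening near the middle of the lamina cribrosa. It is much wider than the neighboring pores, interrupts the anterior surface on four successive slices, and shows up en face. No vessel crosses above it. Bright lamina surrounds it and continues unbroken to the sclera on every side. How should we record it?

Dismissing this as a polarization artifact would throw away a well-supported finding. That worry belongs at the laminar edge, where birefringent sclera can make intact tissue look detached on conventional OCT. There, you would seek a polarization-independent image or qualify your report. But our opening is central, well away from the sclera, and the artifact has not been shown to imitate such holes. The usual checks apply: it repeats across slices, appears en face, and lies under no vessel. Record it as a central laminar hole.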